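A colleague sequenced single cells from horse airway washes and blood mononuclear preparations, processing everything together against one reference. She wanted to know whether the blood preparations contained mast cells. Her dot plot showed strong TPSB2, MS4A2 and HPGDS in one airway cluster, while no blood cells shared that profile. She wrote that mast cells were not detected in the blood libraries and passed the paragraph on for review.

Looking up a marker by symbol can mislead when its counts sit under an unrelated name, as appears to happen with tryptase and RET in some EquCab3.0 annotation. The warning sign is a convincing mast cell cluster without tryptase, which calls for checking the proteins encoded by its unexpected top markers.

Here, however, TPSB2 is strongly expressed in the airway mast cells, and the blood was counted against the same reference. The symbol is evidently working, so no protein check or relabelling is needed. Her statement can stand as written.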